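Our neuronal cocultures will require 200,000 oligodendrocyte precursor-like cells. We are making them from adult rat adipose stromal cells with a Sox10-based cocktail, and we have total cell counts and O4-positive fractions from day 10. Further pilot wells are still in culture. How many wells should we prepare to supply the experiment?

The wells required equal 200,000 divided by recoverable converted cells per well. O4 inflates that denominator, because Sox10 alone produces multiplying, O4-positive, unconverted cells. MBP, MOG, CNPase and O1 inflate it too, being present from the outset. Myelin-associated glycoprotein (MAG) starts absent and appears early in conversion, which first becomes visible at three to four weeks. Therefore count small, branched MAG-positive cells in whole pilot wells at your intended harvest age, four weeks or later, checking against vector-only and Sox10-only controls. Then calculate wells = 200,000 / (mean count × fraction recovered at harvest).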